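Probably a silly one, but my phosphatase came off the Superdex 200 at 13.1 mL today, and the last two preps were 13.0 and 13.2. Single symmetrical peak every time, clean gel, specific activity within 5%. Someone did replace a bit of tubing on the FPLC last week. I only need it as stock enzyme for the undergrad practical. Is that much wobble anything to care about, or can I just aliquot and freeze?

Go ahead and aliquot and freeze. A spread of 0.2 mL is normal between runs, and today's value sits right between the other two, so the new tubing has made no difference that matters. The symmetrical peak, clean gel and matching activity all say the prep is good.

For a class stock, I would do this:

1. Pool the peak and keep it concentrated, ideally around 1 mg/mL or more, since dilute enzyme loses activity more readily.
2. Use whichever storage buffer worked for the earlier preps. Otherwise, the column buffer with 10% glycerol is a good default, keeping any metal ion the enzyme needs and avoiding phosphate, which inhibits it.
3. Make one aliquot per session plus a few spares, snap freeze them and store at −80 °C. If you only have a −20 °C freezer, use 50% glycerol so the stock stays liquid.
4. Thaw one before the practical and run it through the students' protocol to find a dilution that stays linear and gives a final absorbance of about 0.5 to 1.

On the day, dilute it fresh into buffer containing 0.1 mg/mL BSA and keep it on ice, which helps the last group get the same rates as the first.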